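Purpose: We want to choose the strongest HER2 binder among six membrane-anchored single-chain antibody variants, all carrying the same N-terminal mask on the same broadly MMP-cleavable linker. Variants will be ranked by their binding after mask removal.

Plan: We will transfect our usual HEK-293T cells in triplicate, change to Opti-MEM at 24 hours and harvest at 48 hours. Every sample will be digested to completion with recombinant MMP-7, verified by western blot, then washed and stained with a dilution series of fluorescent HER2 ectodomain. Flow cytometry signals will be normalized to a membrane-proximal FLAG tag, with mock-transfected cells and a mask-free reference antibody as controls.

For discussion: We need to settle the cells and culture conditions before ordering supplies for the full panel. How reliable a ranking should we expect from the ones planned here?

Our linker is broadly cleavable, so proteases from the HEK-293T cells could remove some mask during the 24 hours in Opti-MEM. That would matter if we were measuring how well the mask blocks binding. Here, though, we take every sample to complete cleavage before staining. A molecule opened early in culture and one opened later by MMP-7 should present essentially the same binding site, so variation in early cleavage should disappear at that endpoint.

The same reasoning applies to the digestion itself. Once all the linker is cut, extra enzyme or time cannot expose more sites and could only begin to damage the antibody. Our western blot should reveal either incomplete cleavage or substantial unwanted fragments. Washing then removes the enzyme and released mask, which limits both digestion of the HER2 probe and competition with it.

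Expression will vary between variants and transfections, but the membrane-proximal FLAG tag stays behind after unmasking and lets us correct for surface abundance. High HER2 concentrations could make all six look alike as their sites fill. Because we are running a dilution series, we can distinguish them on the rising part of the curves, where affinity matters. The mock cells will show whether the highest concentrations are merely adding background.

We also considered the cells' own HER2, which could occupy some unmasked antibody. HEK-293T cells carry relatively little, and a strongly expressed construct should greatly outnumber it. We therefore expect a small effect, and the mask-free reference will show whether the cells support a normal binding curve. Serum protease inhibitors are unlikely to interfere after the medium change, and any effect on digestion would appear on the blot.

We should expect a reliable ranking of binding after mask removal, and we can be fairly confident that differences of severalfold will be clear. Variants whose curves overlap within the triplicate scatter may be effectively tied, which a different cell line would be unlikely to resolve. We should keep the HEK-293T cells and the planned culture conditions, and go ahead with the order for the full panel.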